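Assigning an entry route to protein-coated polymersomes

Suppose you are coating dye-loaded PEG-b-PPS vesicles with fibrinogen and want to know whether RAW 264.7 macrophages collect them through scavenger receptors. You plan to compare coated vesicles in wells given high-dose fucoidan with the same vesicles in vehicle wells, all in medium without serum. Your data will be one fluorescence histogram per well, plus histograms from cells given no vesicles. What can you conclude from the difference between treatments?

These histograms arise as cells accumulate labelled vesicles by every available route, so a shift records the net result of everything fucoidan does. That includes more than blockade. In serum-free RAW 264.7 cells, a high dose raises uptake of bare PEGylated polymersomes. The mechanism is unknown, and surface SR-A1 does not detectably change. Coated wells alone therefore cannot exclude a receptor.

Set up the assay this way.

1. Keep some vesicles free of fibrinogen. For every surface chemistry, test bare and coated vesicles together, each with fucoidan and with vehicle. This is the essential change.
2. Wash the cells into serum-free medium, so that serum proteins cannot coat the bare vesicles.
3. Apply 2.5 mg/mL fucoidan or vehicle for 30 minutes, followed by vesicles for 2 hours, both at 37 °C.
4. Collect flow cytometry medians and subtract the value for cells alone.
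5. Check viability and surface SR-A1 at the working dose.

Then match your result to one of these patterns.

- If the bare signal goes up and the coated signal goes down, you have support for a fucoidan-sensitive route that depends on the coating.
- If the bare signal goes up and the coated signal is level or higher, the question remains open. Extra uptake could be hiding blockade, although such masking is unproven.
- If the bare signal stays level, there is no sign of this interference.
- If the bare signal goes down, you cannot attribute inhibition to fibrinogen alone.

Do not just dilute the fucoidan. With albumin-coated polymersomes in these cells, inhibition is absent at 0.25 and 0.025 mg/mL, so a negative there tells you little. Titrate with bare vesicles at every concentration.

Report both responses together, and leave SR-A1 unnamed until you have a specific test, trying knockdown or a blocking antibody first.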